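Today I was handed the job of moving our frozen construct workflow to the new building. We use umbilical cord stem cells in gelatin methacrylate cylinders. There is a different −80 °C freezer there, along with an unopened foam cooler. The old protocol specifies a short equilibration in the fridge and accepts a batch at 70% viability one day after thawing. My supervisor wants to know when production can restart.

What do I actually know about this cooler? I only know that it promises 1 °C/min, and products making that promise can be about threefold apart in cooling time. Our acceptance test might not notice, since damaged cells can survive the first day. I need a temperature trace before I risk any cells.

I will put a logging probe rated for −80 °C into a dummy vial with our working volume of freezing medium. The remaining slots get a production load, and the lid must seal around the wire. I will include the fridge step because it changes the starting temperature. Readings every two minutes until the trace flattens, on four separate runs, should be enough.

Then I will plot the traces and divide temperature drop by elapsed time. The slow tail would distort an overall average, so I will use −10 to −40 °C, hoping for about 30 minutes each time. Hitting −80 °C inside an hour would worry me. If cooling is too quick, I will add insulation or mass, or get another cooler, and start over.

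Once the curves are gradual and consistent, I will write the load, starting temperature and freezer position into the protocol. The slowest run sets the minimum wait before liquid nitrogen.

Next comes a pilot, with unfrozen cylinders from the same casting as controls. After thawing, I will allow 24 hours in culture, then measure dead fraction, cell number, spreading and IL-8, repeating at 96 hours. I also need dimensions, because shrinking gels can mimic growth. Total cells equals density times gel volume.

I cannot claim an ideal total cooling time, as the evidence is too thin, so the pilot has to confirm that our curve suits our gel. We can restart when viability stays steady, total cells rise and IL-8 builds up, even if it trails the controls.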